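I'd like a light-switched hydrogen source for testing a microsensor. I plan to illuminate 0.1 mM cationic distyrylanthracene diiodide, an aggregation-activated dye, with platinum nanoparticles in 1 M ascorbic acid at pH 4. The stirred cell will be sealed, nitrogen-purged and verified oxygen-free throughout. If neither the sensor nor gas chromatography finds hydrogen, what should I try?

Most people would suspect air, but your oxygen check excludes that. Look instead at the ingredient that dwarfs all the others, because at that abundance its chemical quirks matter. Fungal geneticists find that DNA delivery into Ilyonectria nearly fails with sorbitol as the supporting sugar, yet works with the same amount of mannitol, for reasons unknown.

Your dominant ingredient is ascorbate. Despite all the ionic strength it brings, it dissolves this dye, probably by taking the place of its iodide. You could end up abandoning a perfectly usable source.

Assembly needs a charge-diffuse anion, and the dye's own supply is insufficient. Add 25 µL of 1 M sodium iodide per millilitre of final mixture; the platinum will still work. Check for particles and a stronger glow, then purge and illuminate. Don't anneal the suspension, as rapidly formed aggregates are around ten times more productive.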